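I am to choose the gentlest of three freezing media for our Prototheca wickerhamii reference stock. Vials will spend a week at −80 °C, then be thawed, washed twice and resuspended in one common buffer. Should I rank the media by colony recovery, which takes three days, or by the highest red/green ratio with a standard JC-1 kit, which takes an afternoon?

Carried-over cryoprotectant is the obvious worry, but two washes into a common buffer should deal with that.

What bothers me more is that the quick option scores health through a signal whose meaning was worked out in other cells. An indirect signal depends on how a cell handles the reporter, so its scale needn't transfer. If injury raises the ratio here, I could crown the harshest medium.

And that is possible. In P. wickerhamii, the depolarizer CCCP can push the JC-1 ratio up. The evidence is thin and the cause unknown, so picking the lowest ratio would be no safer.

I'll rank by colonies. If I add JC-1, I'll stain vehicle and several CCCP concentrations alongside the thawed cells, subtract dye-free backgrounds, and read CCCP first. Only a clear fall below vehicle would provisionally support the usual scale. Otherwise, a higher ratio goes in my notebook as a possible mitochondrial perturbation of unknown direction.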